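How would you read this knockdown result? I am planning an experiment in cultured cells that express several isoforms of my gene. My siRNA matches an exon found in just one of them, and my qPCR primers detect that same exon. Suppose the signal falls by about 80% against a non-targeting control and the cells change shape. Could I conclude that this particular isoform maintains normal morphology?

You could conclude that the target fell, but you would know nothing yet about its siblings. For a few genes in cultured mammary epithelial cells, an siRNA matching one isoform can reproducibly raise or lower the others, almost always by less than the target changes. For your gene and cells, that is a risk to check. Assume neither a shift nor stability.

1. Obtain qPCR assays for every expressed isoform and a shared region. These few primer pairs are the most important addition.
2. Transfect at least two siRNAs separately, beside mock and non-targeting controls. Two can agree on a phenotype that others fail to reproduce. Four per isoform is practical, though not proven sufficient.
3. Collect RNA at the dose and time used to score shape. Use three independent transfections with three technical replicates each, and run all assays for every siRNA.
4. Compare the siblings across siRNAs. The cause of such shifts is unknown, so the pattern is only a guide. If they move alike each time, suspect a response to losing the target, and try rescue or depletion without RNAi before assigning function. If they move differently, suspect off-target effects, and first try a reduced dose, additional siRNAs or seed-matched controls.
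5. Score shape after knocking down each isoform, alongside a whole-gene pool and a non-targeting control, all at one dose. This can uncover phenotypes that whole-gene knockdown misses, but it does not separate target loss from sibling shifts.

Then classify each siRNA's result. When siblings remain within control variation, describe the knockdown as isoform-selective at the mRNA level under your conditions. When they fall as much as the target, treat it as knockdown of the whole gene. When they rise, or fall less, report a skewed isoform ratio and keep that change among the possible explanations for the new shape.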